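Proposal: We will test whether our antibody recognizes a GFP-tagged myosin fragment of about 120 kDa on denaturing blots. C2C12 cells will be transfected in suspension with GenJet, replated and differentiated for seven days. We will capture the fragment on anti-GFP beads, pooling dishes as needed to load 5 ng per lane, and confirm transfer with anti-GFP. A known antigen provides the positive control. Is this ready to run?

Review: Confusion with endogenous myosin heavy chain is the natural worry, but that runs near 220 kDa, well clear of your fragment.

The plan does detach and load cells shortly before they must differentiate, and such treatment tends to depress normal function. With GenJet in suspension, C2C12 cells form few myotubes and express weakly, probably owing to stress. That may well happen here. It misleads when fusion or yield per dish is taken as evidence about the construct.

You are measuring neither. You load a fixed amount of denatured protein and verify that it reaches the membrane. Its sequence is the same whether it came from a rounded cell or a long myotube, so poor fusion could cost dishes but cannot change the answer. Run it as written, and look for an antibody band coinciding with the GFP band.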